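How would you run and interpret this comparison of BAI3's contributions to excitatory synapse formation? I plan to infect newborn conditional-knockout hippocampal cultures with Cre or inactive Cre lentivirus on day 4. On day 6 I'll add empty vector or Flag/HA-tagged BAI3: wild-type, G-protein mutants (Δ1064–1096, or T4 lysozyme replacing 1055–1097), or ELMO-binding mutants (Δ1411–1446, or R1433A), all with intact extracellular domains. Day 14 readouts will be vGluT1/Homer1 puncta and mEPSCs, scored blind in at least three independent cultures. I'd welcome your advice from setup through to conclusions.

The comparison depends on each mutant differing from wild-type only in its intended interaction, so the incidental effects of the constructs matter most.

The tags are one concern. BAI3 ends in a PDZ-binding motif that needs a free carboxyl terminus, and a tag there could weaken every rescue. Placing tags just after the signal peptide avoids this and permits surface staining. Good rescue by tagged wild-type would make this concern minor.

The mutations can also affect folding and delivery. Deleting the third intracellular loop or inserting T4 lysozyme may reduce surface expression despite intact extracellular domains. A small reduction is unlikely to matter with overexpression, but substantial retention would mimic a signalling requirement. The tail deletion may remove other interactions, while R1433A may leave residual ELMO binding. Surface staining, G-protein coupling assays and ELMO co-immunoprecipitation would distinguish these possibilities.

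Finally, Cre and viral load can stress neurons, and inactive Cre does not control for recombinase toxicity. This should be small at modest doses, and wild-type rescue would argue strongly against it.

The design is sound. Split each culture across all conditions, match viral loads, and confirm BAI3 loss and comparable surface expression. On day 14, count apposed vGluT1/Homer1 puncta per dendritic length and measure arbor size, since BAI3 also affects dendritic growth. Record mEPSCs near −70 mV in tetrodotoxin and picrotoxin. Cre plus empty vector should lower puncta density and mEPSC frequency, and wild-type should restore both. Given that rescue, failure of both surface-expressed mutants in a pair supports a requirement for that pathway, whereas rescue by verified mutants indicates dispensability at that expression level. Disagreement within a pair suggests residual activity or collateral disruption. Restored puncta without restored frequency points to impaired synaptic function. Which pathway is required remains for the experiment to determine.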